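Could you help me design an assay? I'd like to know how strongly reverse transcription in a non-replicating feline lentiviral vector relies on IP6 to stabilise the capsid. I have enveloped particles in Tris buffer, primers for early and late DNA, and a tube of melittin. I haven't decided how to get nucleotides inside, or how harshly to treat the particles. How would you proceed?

Think about what your opening treatment leaves behind. You'll be judging one stabiliser by whether a product appears, and any other structure that does the same work will shrink its apparent contribution. Cell biologists meet this when they disable sorting at the Golgi: cargo keeps leaving through tubules, and the defect shows clearly only when that exit is also shut.

An envelope that is leaky enough to admit nucleotides might still brace the core. You would then get DNA without IP6 and underestimate the reliance. HIV-1 can behave this way below roughly 2.5 µg/mL melittin at 50 nM capsid protein, although the evidence is thin and membrane protection is only a hypothesis. I'd suspect it in your vector without assuming the same threshold.

Use melittin, but select its dose by IP6 dependence, since good synthesis doesn't guarantee that. Start near 10 µg/mL and bracket it with 1, 2.5, 5 and 20. Run each with and without 40 µM IP6 for 16 hours at 37°C, including controls without dNTPs or melittin. Divide late copies with IP6 by those without. If that ratio climbs, settle on its plateau, at a dose that still gives ample supplemented DNA.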